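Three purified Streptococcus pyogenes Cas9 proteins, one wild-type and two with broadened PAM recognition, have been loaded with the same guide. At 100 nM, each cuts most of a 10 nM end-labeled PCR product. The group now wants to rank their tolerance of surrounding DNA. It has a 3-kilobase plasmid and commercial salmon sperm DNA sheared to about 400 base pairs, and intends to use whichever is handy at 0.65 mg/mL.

The design follows from what the enzyme encounters before reaching its target.

Begin with mass. At 650 g/mol per base pair, 0.65 mg/mL is 1 mM base pairs. Either DNA therefore offers roughly similar numbers of PAMs and short seed matches. If those counts determined inhibition, the stocks would be interchangeable.

However, 400-base-pair fragments also carry 2 × 1 mM/400 = 5 µM ends, possibly with overhangs, and a genome has much more varied sequence. Which feature matters is unresolved, but sheared genomic DNA can inhibit far more strongly.

Next, count the enzyme. Incubate equimolar enzyme and target, and take the final fraction cut as the active fraction. If that is one half, the nominal tenfold excess is only fivefold, leaving little reserve against trapping.

Now consider the signal. Brief distractions delay cleavage, whereas lasting sequestration can limit how much target is cut during the assay. Allowing for fast and slow populations gives

Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)),

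where Y is cut target divided by total target. Near the proposed dose, expect wild-type to have broadly similar fast rates in both DNAs, but an amplitude of only around one fifth in salmon DNA. Endpoint normalization divides away that loss. The broadened variants may remain at baseline, where the equation cannot rank them.

These points lead to the procedure.

1. Run a separate series for each DNA at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL.
2. Combine target and competitor, then start with ribonucleoprotein.
3. Quench aliquots from seconds to two hours, reducing the dose first if nothing appears.
4. Fit and report free amplitudes with the rates, dropping a poorly defined second phase. Record flat traces as detection limits.
5. Rank the proteins within each competitor, at a dose where all three give product.
6. Confirm with another guide and a gel shift using inactive protein. Lower target occupancy supports sequestration.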